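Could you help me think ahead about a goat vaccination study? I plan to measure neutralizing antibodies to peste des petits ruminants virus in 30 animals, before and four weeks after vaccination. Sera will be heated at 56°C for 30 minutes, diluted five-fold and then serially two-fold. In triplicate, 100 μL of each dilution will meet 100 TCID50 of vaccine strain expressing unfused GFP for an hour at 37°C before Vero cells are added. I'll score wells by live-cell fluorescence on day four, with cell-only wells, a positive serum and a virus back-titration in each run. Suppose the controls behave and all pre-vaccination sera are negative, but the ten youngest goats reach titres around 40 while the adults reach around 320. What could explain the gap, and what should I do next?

Let's start with what a neutralization test relies on: antibody blocks the viral surface glycoproteins, surviving virus grows visibly, and nothing else in the serum interferes. This test was developed for sheep and goat sera, so our material suits it. Heating removes complement, and the negative pre-vaccination samples argue against nonspecific inhibition.

Our departure is the reporter, so could GFP shift the titres? Unfused GFP leaves the H and F proteins unchanged. Fluorescence can reveal small foci before cytopathic effect appears, and reading on day four could miss late breakthrough, so absolute titres might move by roughly one dilution. But we need three two-fold steps, confined to one age group. Every serum meets the same virus and readout, so this is a poor explanation.

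Next, the standard reading assumes that a seronegative animal is immunologically naive. That is safer for adults than for kids. Maternal antibody can fall below our lowest dilution, 1:10 after adding virus, and still restrain a live vaccine that must replicate to immunize. The negative baselines exclude substantial maternal antibody, but leave this possibility open in kids a few months old from immune dams. Otherwise, immune immaturity, parasites or weaning stress become more likely.

So we should read the gap as a real, roughly eight-fold weaker response at four weeks, with residual maternal antibody the leading candidate if the dams were immune, and age-related responsiveness if they were not. The kids have still seroconverted, exceeding the customary threshold of 10. Next we plot titre against exact age and dam status, confirm that both groups received the same vaccine lot and handling, and retest baseline sera at lower dilutions and by ELISA. We then bleed again at eight to twelve weeks to separate a delayed response from a persistently low one, and consider revaccinating the kids once maternal antibody has gone.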